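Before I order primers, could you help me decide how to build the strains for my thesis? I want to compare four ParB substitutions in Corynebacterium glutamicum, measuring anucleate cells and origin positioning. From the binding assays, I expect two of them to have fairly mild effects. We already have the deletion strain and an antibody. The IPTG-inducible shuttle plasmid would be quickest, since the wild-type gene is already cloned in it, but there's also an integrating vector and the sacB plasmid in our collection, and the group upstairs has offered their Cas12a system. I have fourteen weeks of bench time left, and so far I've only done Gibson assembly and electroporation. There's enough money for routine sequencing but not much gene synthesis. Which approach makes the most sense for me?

I'd use the sacB plasmid to put each substitution at the native locus. Plasmid copy variation could swamp mild phenotypes, and Cas12a adds troubleshooting.

1. Amplify parB with mutagenic overlapping primers and roughly 800 bp flanks, then Gibson assemble and sequence. Include a wild-type control.
2. Electroporate the deletion strain, so PCR identifies replacements by size. Use the parent if it transforms poorly. Heat shock at 46 °C for six minutes, recover, and select on 15 to 25 µg/mL kanamycin.
3. Grow without antibiotic, plate on 10% sucrose, and sequence kanamycin-sensitive candidates. Keep two clones each and blot them.

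Allow six weeks, switching to the integrating vector with the native promoter if you have no replacements by week five. If you switch, check that wild-type parB in that vector restores segregation, since a normal blot alone doesn't establish rescue. Order primers for a ParB-independent origin label now, since your substitutions may disrupt foci.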